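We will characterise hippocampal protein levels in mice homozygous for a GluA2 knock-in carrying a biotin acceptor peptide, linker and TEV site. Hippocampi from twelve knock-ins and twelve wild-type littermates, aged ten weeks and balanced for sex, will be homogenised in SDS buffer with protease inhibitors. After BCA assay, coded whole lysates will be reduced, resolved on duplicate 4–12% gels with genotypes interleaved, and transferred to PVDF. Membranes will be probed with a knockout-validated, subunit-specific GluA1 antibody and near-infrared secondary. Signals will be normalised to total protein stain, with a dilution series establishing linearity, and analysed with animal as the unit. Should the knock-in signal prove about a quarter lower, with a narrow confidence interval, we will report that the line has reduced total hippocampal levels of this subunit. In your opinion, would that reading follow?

A weaker band in a tagged line could reflect poorer detection rather than less protein, because an insertion can disrupt an epitope or change migration and transfer. Here, however, the tag is on GluA2, whereas the antibody recognises GluA1, a separate gene product whose sequence is unchanged. SDS and reduction dissociate the receptor complexes before electrophoresis, so a tagged neighbour cannot plausibly mask GluA1 on the membrane. Cross-reaction with GluA2 could carry a tag effect into the measurement, but subunit specificity and knockout validation make that unlikely. Detection also uses a secondary antibody rather than streptavidin, so biotin should contribute nothing.

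Extraction is another possible source of a false difference. If altered GluA2 moved receptors between synaptic and intracellular compartments, a mild detergent or membrane preparation might recover different proportions from the two genotypes. Whole lysates in SDS largely avoid that problem, since they include both the postsynaptic density and internal pools. Protease inhibitors and denaturation limit degradation, and there is no evident reason for untagged GluA1 to break down faster in one set of lysates.

Quantification could mislead through saturation, an unstable loading reference or uneven transfer. The dilution series addresses the first, total protein staining avoids dependence on a housekeeping protein that might change with genotype, and interleaving spreads positional effects across both groups. A reduction of a quarter is within what such a blot can resolve. It is also biologically plausible, since GluA1 assembles with GluA2 and its stability could depend on that partner. The proposed claim concerns only total abundance, so it does not require evidence about mechanism, surface expression or synaptic function.

None of these risks is likely to account for the result, and I would go ahead as planned. A signal about a quarter lower, with a narrow interval, would support reporting reduced total hippocampal GluA1 in this line at ten weeks. I am confident in that reading, with only a small remaining risk of a detection artefact.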